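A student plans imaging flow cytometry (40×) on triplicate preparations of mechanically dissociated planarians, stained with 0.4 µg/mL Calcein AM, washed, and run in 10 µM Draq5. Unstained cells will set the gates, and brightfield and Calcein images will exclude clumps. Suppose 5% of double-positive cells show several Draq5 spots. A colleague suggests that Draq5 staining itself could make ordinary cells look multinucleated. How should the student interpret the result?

Let's follow one cell. It is torn from its neighbours, rounds up, and takes in Calcein AM, which its esterases convert to trapped dye. After washing, it meets Draq5, which reaches its DNA within minutes. It then waits in the tube before passing the camera.

Could the dye give it extra nuclei? Intercalation can disturb chromatin and, over hours, become toxic, but 10 µM is an ordinary staining concentration. Brighter patches would still lie within one nuclear outline, and mitochondrial DNA is far too faint to resemble another nucleus. To explain our 5%, Draq5 would have to produce separate, nucleus-sized bodies in one cell in twenty during a short incubation. That is unlikely.

What if our cell starts dying while it waits? An apoptotic cell can retain Calcein while its nucleus fragments, but we would expect small, dense, uneven pieces totalling no more than its original DNA, becoming commoner late in the run. A promptly run sample should contain few, and we can check this in the images already collected.

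Finally, our cell might still be clinging to a neighbour. Brightfield and Calcein images at 40× should remove most such pairs, although a very tight cluster could pass.

We should therefore read the result as about 5% multinucleated cells among the double-positive cells in these preparations, provided the spots are nucleus-sized, share one cell outline, and come with correspondingly greater total Draq5 signal. A staining artefact is an unlikely explanation, and the plan can proceed as it stands.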